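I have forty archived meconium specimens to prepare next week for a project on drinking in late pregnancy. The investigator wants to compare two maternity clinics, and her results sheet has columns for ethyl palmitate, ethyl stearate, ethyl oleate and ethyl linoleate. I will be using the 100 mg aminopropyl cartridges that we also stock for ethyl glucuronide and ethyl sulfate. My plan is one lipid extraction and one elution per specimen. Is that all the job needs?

I should use the short cleanup, loading in hexane and eluting with dichloromethane.

Meconium on this sorbent makes me pause only because of the glucuronide and sulfate. When those are wanted, eluting them together with methanolic ammonia brings heavy interference, and I would collect them in stages. Her four columns, though, are all fatty acid ethyl esters. These come off the cartridge ahead of the point where I would load any polar extract, so the choice of later eluents has no bearing on her numbers.

For each specimen I'll weigh out 200 mg, add deuterated ester standards, and homogenize in 0.5 mL methanol. Then I'll extract with 1 mL hexane and spin it down. The upper layer goes onto a cartridge conditioned with 1 mL hexane, and 1 mL dichloromethane brings the esters off for analysis.

There is no reason to make up ammonia or formic acid solutions. I'll prepare all forty this way and collect one fraction from each.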